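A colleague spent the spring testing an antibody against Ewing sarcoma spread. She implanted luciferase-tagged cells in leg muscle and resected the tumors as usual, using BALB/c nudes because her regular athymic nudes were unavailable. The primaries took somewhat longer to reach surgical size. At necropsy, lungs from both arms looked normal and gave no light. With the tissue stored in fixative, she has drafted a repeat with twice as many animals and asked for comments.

Enlarging the groups is the standard response to scarce events, but it cannot help if every lesion is below the camera's threshold. BALB/c nudes can carry much smaller Ewing metastases than athymic nudes at an apparently similar incidence. Half or more of her dark control lungs could contain tumor, and the slow primaries were a warning.

She should section the stored lungs before ordering anything. Each needs evenly spaced hematoxylin and eosin levels, scored separately for presence, number and size of foci. Uncertain foci need a human tumor marker, and negative lungs need further levels, with denser sampling if these reveal deposits. The antibody may have had an effect that imaging could not show.

Any repeat in this host should be scored and powered on histology from the outset. Distinguishing 60% from 20% incidence requires about 23 evaluable mice per arm at 80% power and two-sided 5% significance.

This strain effect has narrow support and is not seen consistently across laboratories, so her own control sections must establish whether it applies.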